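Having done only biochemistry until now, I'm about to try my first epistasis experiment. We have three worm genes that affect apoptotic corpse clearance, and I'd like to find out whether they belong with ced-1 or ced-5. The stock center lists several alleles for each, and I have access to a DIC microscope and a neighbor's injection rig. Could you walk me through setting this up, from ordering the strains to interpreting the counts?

Cross a null allele of each gene to both ced-1 and ced-5 nulls, then count persistent corpses. The two pathways are partly redundant, so a mutation should enhance the opposite pathway's null but not its own.

Order N2, ced-1(e1735) and ced-5(n1812) from the CGC. Use WormBase to choose coding deletions or early stops that hit every isoform of your genes, ideally two alleles each, and outcross them about four times. Check the lesion even if an allele is listed as null, since a promoter deletion or an isoform-specific stop can leave working protein. If in doubt, blot embryo lysate beside N2 where an antibody exists, or delete the coding region before building doubles. Check map positions, since ced-1 is on chromosome I and ced-5 on IV, and close linkage makes doubles harder to recover. The injection rig is only needed for rescue, or for CRISPR if a null is unavailable or tightly linked.

Grow everything well fed at 20°C. Cross N2 males to one mutant, then mate the heterozygous sons to the other. Single the progeny, identify double heterozygotes by PCR or sequencing, and let them self. For unlinked genes, one in sixteen offspring is doubly homozygous, so single and genotype about 50. Build ced-1; ced-5 too, as your positive control for enhancement. Allow about two months overall.

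Mount freshly hatched L1s on 4% agar pads in a few millimolar levamisole, and count head corpses under DIC at 100x, focusing through the whole animal. Corpses look like raised, refractile buttons. Practice on ced-1 first: expect roughly 20 or more, against essentially none in N2. Score 20 to 30 animals per genotype, blind, with singles alongside, and repeat on separate days. Stage tightly, because corpses disappear with age. If your mutants clear theirs before hatching, also count staged embryos.

Compare each double with its stronger single, using ANOVA with planned comparisons. Enhancement of ced-5 but not ced-1 places the gene with ced-1, and the reverse places it with ced-5. Enhancing both suggests a parallel or shared role, while enhancing neither is inconclusive, especially for a weak mutant. Partial alleles can enhance within their own pathway, so rest your conclusions on nulls. If a single is much milder than ced-1 or ced-5, confirm that it is null before invoking a redundant gene. These counts assign pathways but do not establish gene order.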